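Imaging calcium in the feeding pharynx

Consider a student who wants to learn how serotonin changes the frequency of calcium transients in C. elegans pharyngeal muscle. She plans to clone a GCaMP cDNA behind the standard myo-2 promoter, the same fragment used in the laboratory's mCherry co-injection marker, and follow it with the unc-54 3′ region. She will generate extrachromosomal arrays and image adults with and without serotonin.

Begin by asking what kind of construct established the promoter's pattern. The standard myo-2 fragment routinely drives foreign coding sequences in pharyngeal muscle with no myo-2 introns present, as the laboratory's own marker illustrates. The student is using it in just that way.

More care is called for when a pattern comes from a whole genomic gene and the new construct retains only the flanks. The glb-12 flanks, for instance, drive somatic gonad expression from arrays only if native introns accompany them, and co-injecting those introns as short PCR products supplies what is missing. The myo-2 design discards nothing on which its established pattern depends, so there is no reason to prepare such fragments.

The usual procedure applies. She should inject the construct at a low concentration, with a marker that will not obscure the pharynx, and recover several independent lines. After confirming pharyngeal fluorescence and normal pumping, she can record both treatment groups with identical imaging settings and compare transient frequency per animal. She should build and inject the construct as drawn.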